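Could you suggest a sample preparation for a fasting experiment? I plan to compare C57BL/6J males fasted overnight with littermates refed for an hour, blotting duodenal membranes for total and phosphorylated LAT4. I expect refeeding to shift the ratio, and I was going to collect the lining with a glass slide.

Isolate washed villi at 0–4°C, adding protease and phosphatase inhibitors during both collection and lysis. Mucosa scraped off with a slide can contain LAT4 too degraded for any phosphorylation measurement, while villi give bands you can quantify.

Open and clean the duodenum, then shake 1–2 cm pieces through three washes of calcium- and magnesium-free PBS. Rotate them for 30 minutes in PBS with 2 mM EDTA and discard the liquid. Invert in fresh PBS, first gently and then vigorously, collecting the released villi. Make both groups' membranes from those fractions.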